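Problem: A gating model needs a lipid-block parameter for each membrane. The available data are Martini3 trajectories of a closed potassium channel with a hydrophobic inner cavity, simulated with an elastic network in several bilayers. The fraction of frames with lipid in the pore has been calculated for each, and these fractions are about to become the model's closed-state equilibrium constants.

Cause: These fractions come from whichever hydration state the simulation happened to maintain. A network-restrained pore can remain full of water even where atomistic simulations dewet. Its sparse headgroup visits may vary with composition, while the dry pore fills similarly in every bilayer. The model would then give the closed state a lipid dependence belonging to another state.

Remedy: Unless the closed pore is known to stay hydrated, simulate every bilayer both wet and dry. Remove cavity water for the latter, and apply V = ½k(R − r)² to water lying at distance r < R from the cavity centre. Tune R and k to dry the cavity alone. Use matching weak backbone restraints, sample tens of microseconds each, and distinguish tails from headgroups. Derive separate parameters for each state, provisionally treating dry as fully closed.

Limits: Forced drying gives no wet-to-dry rate or equilibrium constant, so obtain those elsewhere. The approach rests on one channel, so verify hydration with your own network.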